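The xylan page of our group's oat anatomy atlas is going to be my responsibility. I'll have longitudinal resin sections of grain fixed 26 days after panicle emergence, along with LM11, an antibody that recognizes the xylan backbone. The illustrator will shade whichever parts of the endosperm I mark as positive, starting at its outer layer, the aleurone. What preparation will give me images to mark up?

Most people would reach for arabinofuranosidase, since taking off arabinose side groups ought to open up the backbone. But in oat resin sections of this age, that leaves a nearly unlabeled stripe, three to four cells deep, just inside the aleurone. The same stripe labels strongly after NaOH. I would be asking the illustrator to leave xylan-containing tissue white.

So I'll start with 30 minutes in 2 M urea, wash, and then give the sections 0.05 M NaOH for 90 minutes at room temperature. Once the rinses are neutral, I can block and label. Neighboring sections given enzyme or just buffer, photographed at the same exposure, will show what the alkali adds.

I also need evidence that the added signal is xylan. One more NaOH-treated, rinsed section will get an hour of xylanase at 1 mg/mL before blocking.

I can't assume the younger grains in the atlas respond alike, so they will need their own comparison. For this page, provided xylanase wipes out the labeling, I'll send the NaOH map and request one uniform shade.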